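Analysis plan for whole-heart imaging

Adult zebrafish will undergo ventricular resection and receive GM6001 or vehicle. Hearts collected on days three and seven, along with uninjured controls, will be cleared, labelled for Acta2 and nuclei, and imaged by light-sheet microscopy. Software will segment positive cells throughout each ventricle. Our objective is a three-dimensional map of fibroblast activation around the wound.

Acta2 is the only cell marker proposed, and it does not track fibroblast activation in resected zebrafish hearts. Responding fibroblasts raise postnb and fn1a/b without measurably raising acta2, while the Acta2+ population that expands under GM6001 is negative for a col1a2 reporter. Imaging the whole volume would simply map the wrong cells more completely.

We will therefore use col1a2 reporter fish and add a fli1a channel to separate out endocardium, which also transcribes col1a2. Activation maps will show fibroblast density, supported by postnb and fn1a/b in situ hybridisation within fibroblasts in matched hearts.

Vascular smooth muscle will confirm antibody penetration and then be masked. We will manually verify roughly 650 cells per heart as reporter-only, Acta2-only, double-positive or negative. Double-positive cells divided by all Acta2+ cells will estimate the fibroblast share, which we expect to approach zero. Because that expectation rests on one reporter and one nonspecific drug, we will check it with tcf21.

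Acta2-only cells will be mapped separately as unidentified, without the label "myofibroblast-like" or any inferred role in scarring.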